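EEG testing of cochlear-implant users is meant to find the shallowest fluctuation in pulse strength that the brain encodes. One method looks for a cortical response when steady pulses begin to fluctuate. For unknown reasons, this usually disappears below full depth, although another response shows that encoding continues.

Antibody staining is meant to show whether fibroblasts contain the copper pump ATP7A. It works mainly when the pump gathers in the Golgi, so a normal amount, thinly spread, looks like none. Both methods report absence when the thing sought merely lacks one further property.

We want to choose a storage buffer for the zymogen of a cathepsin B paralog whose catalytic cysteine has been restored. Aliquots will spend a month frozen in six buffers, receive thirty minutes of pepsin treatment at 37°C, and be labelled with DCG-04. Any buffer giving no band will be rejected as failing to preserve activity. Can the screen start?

Here too, visibility needs something extra, so good samples may look empty. Proteolysis corresponds to the encoded fluctuation or the pump's presence, and probe capture to the change response or Golgi clustering. All six buffers could be rejected while preserving the enzyme perfectly well.

A restored paralog can be active yet unlabelled and E-64-resistant, although this is known from only one. It can also degrade itself rapidly once activated, so changing the readout alone may not suffice.

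Revise the screen first. On fresh material, find the activation peak with immobilised pepsin at pH 4 and room temperature, looking closely within five minutes. Activate stored aliquots for that time, add 10 µM pepstatin A, spin, and immediately measure initial rates on 25 µM Z-Phe-Arg-AMC. Rank buffers by cleavage above that of the identically handled inactive parent, which should remain at background.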